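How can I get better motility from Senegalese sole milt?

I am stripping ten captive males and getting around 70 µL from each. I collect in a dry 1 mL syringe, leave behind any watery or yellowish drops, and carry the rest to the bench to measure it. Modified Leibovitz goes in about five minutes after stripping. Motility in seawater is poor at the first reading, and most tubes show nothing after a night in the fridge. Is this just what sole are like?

Those five minutes between stripping and dilution are what stands out. Even creamy sole milt usually carries urine, which seems to trigger the sperm by shifting osmolality and pH. They deteriorate while you walk and measure, and leaving the watery drops behind throws away sperm without solving that.

Put the Leibovitz in the syringe first. For an expected 70 µL, use 280 µL, with no air gap at the tip. Massage the testes, press towards the pore and take every drop into the liquid as it appears, yellowish ones too. Mix gently. Your yield is the final reading minus 280 µL, and you can then add extender as needed to reach four times that yield. Keep the tubes over ice until they go into the fridge at 4°C.

Test 1 µL in about 20 µL of seawater at 30 seconds, three times per sample. Expect some decline within six hours regardless, so use the milt early. For stored tubes, report both how many still show movement and the motility of those that do.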